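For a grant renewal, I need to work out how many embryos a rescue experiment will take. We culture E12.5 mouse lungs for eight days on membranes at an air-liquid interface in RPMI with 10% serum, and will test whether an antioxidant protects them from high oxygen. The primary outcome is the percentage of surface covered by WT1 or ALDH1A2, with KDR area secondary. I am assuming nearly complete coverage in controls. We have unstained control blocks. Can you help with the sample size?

Coverage values arise from cells expressing a protein at fixation, after eight days outside the embryo. By then, WT1 and ALDH1A2 may no longer trace the mesothelium even in untreated lungs, and KDR may misrepresent vessels that are still present. Your assumed baseline may therefore not exist, and adding embryos cannot repair an invalid outcome. Secure the outcome before calculating.

1. Withdraw the assumption of nearly complete coverage, including for the air-facing surface. Counting either marker as positive does not help when both are unfaithful.

2. Section independent day-eight controls from your blocks. Stain for your three markers plus EMCN, ACTA2 or TAGLN, and POSTN, which are more likely to look as they do in vivo.

3. Include identically processed, uncultured E14.5 lung. A proper outline there, with none in explants, implicates culture instead of the antibodies.

4. Accept only markers that repeatedly label the intended structures. Existing evidence is qualitative and narrow, with onset and cause unknown, so it supplies no baseline you could borrow.

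5. Unless the mesothelial markers qualify, remove coverage from the proposal and designate mesothelium as not assessable. Specify that absent, broken or displaced staining is not by itself oxygen injury or proof of cell loss.

6. Choose a validated outcome that suits your question, such as EMCN-positive area fraction. Have controls assessed blind, and change the criteria if they come out abnormal.

7. Estimate that outcome's standard deviation, s, between lungs, and choose the smallest worthwhile difference, d. For two independent groups, 80% power and a two-sided 5% significance level, you need about n = 16s²/d² lungs per group. Balance litters across groups and allow for lost cultures.

If mesothelial protection is the heart of the grant, first budget for a time course from explantation or for validating an independent lineage label. Otherwise, address that question in uncultured lungs.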